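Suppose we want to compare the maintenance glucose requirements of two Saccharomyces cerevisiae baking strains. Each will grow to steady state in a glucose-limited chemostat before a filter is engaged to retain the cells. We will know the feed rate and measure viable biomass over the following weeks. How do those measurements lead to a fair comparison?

With negligible death, viable biomass X follows dX/dt = Y(F − mX), where Y is maximum yield, F is glucose consumption per litre per hour, and m is maintenance. Fitting m therefore describes whatever cells entered retention, including their history. In protein-secreting Komagataella phaffii Δflo8 at 0.025 h⁻¹, an 18-day chemostat nearly doubles m relative to a 12-day one, although both exceed five volume changes. That is not established for baker's yeast, but steady state alone cannot guarantee equivalent histories. Choose one chemostat duration beforehand, ending soon after steady state is confirmed, and apply it to both strains.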